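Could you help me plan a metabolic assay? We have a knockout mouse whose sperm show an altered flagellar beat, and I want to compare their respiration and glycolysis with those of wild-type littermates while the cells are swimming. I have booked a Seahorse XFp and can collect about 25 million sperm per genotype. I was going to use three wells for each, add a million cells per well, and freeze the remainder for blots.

Put nearly all of those sperm into the assay, at about eight million per uncoated 200 µl well. Each reading samples a 2 µl pocket, so 99% of swimming cells go unmeasured, and a million would give little signal. Tethering would concentrate them but restrict the movement you care about. The dense suspension should stay oxygenated because mixing replenishes what each reading consumes.

Use modified Tyrode's at pH 7.4 and 37°C, substituting NaCl for bicarbonate and HEPES. Allow 12 minutes to equilibrate, then mix for two minutes, wait for one and measure for three per cycle. Take your baseline from the third through sixth cycles.

At the end, resuspend each well and count 10 µl. Multiply sperm per µl by 2 µl, and divide both rates by that number. The whole-well total is a denominator about 100 times too large.

This load is not a proven optimum, so check each genotype for drift and full oxygen rebound, mixing longer if needed. Also inspect dispersion, because mutants that sink would show falsely high per-cell rates.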